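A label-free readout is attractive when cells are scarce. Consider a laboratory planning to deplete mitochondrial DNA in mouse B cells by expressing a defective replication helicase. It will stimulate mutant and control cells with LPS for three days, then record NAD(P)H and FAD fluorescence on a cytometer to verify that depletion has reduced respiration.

These signals arise from reduced nicotinamide cofactors and oxidised flavins, and neither measures oxygen use directly. Activated mutants can retain near-resting NAD(P)H, giving a higher FAD/(NAD(P)H+FAD) ratio despite respiring less. Demanding the lower ratio typical of acute inhibition could therefore reject a working model.

Findings vary among laboratories, so determine the direction locally. Measure resting and activated cells of both genotypes, with and without 10 mM glucose, and add 10 µM oligomycin to the glucose-free samples. When activated mutants start with higher ratios and lack the NAD(P)H rise seen in activated controls, suspect impaired respiration and verify it by oxygen consumption.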